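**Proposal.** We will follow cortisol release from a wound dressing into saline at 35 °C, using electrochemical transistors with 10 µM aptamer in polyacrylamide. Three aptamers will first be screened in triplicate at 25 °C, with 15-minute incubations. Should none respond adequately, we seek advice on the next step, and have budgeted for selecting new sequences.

**Review.** Many readers will object that an uncharged ligand can't register in salt, but your 10 µM loading can suffice for cortisol, evidently through a change in capacitance.

My concern is that three different molecules get only one set of conditions in which to prove themselves. Whichever lies furthest from its optimum will be undervalued. In neuroscience, merely changing how time points are sampled can reverse whether real or simulated cells show the cleaner activity pattern.

Here, screening at 25 °C could send you into months of selection with a usable aptamer already in hand. A cortisol aptamer can bind silently at that temperature, yet lower the transistor's amplitude when cooler and raise it when warmer, probably because its refolding differs.

Please make the next step a repeat at controlled gel temperatures of 21, 25, 30, 35 and 37 °C, with nonspecific DNA controls and separate blanks. Assign polarity at each. Order new sequences only if none gives a strong response of steady sign around 35 °C.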